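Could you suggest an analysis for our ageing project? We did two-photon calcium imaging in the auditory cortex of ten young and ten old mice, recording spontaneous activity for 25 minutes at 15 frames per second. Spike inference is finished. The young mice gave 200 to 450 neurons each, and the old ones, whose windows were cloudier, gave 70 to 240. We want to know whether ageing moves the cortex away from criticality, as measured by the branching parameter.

Your cloudy windows could mimic an ageing effect. Multistep regression underestimates the branching parameter, m, when a fixed subset of neurons is summed into slow frames, and severely so below roughly 100 cells. I would proceed as follows.

1. Sum spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. Use common lags spanning several autocorrelation times, and drop nonstationary recordings.
2. For each mouse, refit many random subsets of, say, 40, 70, 100, 125, 175 and 225 neurons, as available. Plot m against count.
3. With ages hidden, select one count where the curves level off, provisionally at least 125. Exclude mice below it and report exclusions by age. Do not settle for 70, because the bias also depends on the true m.
4. Average repeated draws at that count, treating each mouse's value as a probable lower bound.
5. Check that any age difference survives other counts, including one that restores the excluded mice.

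Matching is an untested precaution, and the thresholds come from one model. If your curves are flat throughout, you can keep every cell.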